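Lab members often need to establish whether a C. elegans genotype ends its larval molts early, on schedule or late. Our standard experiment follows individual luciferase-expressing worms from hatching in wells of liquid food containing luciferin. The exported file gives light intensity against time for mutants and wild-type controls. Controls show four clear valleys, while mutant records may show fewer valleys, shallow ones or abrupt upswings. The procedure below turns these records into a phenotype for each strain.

The usual practice is to count valleys and call any upswing a burst vulva. However, an upswing in place of a valley can mark a molt in which the pharyngeal cuticle was not shed. The usual scoring then drops a molt, blames the wrong organ and overstates immediate death.

1. Assign each record to one of five classes: normal valleys, a clean end to molting, an upswing replacing a valley, an upswing after a completed valley, or incomplete valleys. Replacement suggests failed shedding, whereas an upswing after the final molt suggests bursting. Incomplete valleys may be abnormal molts.

2. Label molts first, second and so on within each record. Aligning them to control times misleads when mutant stages lengthen.

3. Interrupt a run after the upswings and retrieve the recorded worms, labeled by well. Include worms of that genotype with normal records for comparison. Never replace them with plate-grown animals, because the defect can vanish on agar. The diagnosis depends most on this step.

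4. Examine the head as well as the vulva by differential interference contrast. Failed shedding leaves old cuticle connected through the mouth plug and can partly tear out the pharynx. Bursting forces tissue out of the vulva. Note retained late-stage embryos, which argue against immediate death. They do not establish a primary vulval fault, since starvation can cause retention.

5. Give separate totals for completed and attempted molts. Three valleys and a verified shedding failure make a four-molt program with a defective last molt. In a three-molt background, this counts as partial suppression.

6. Report "at least" that many molts for worms that did burst. To expose any further molts, prevent vulva formation with cdk-1 RNAi and run an empty-vector control in parallel.

7. State the culture conditions, and confirm the anatomy for every new genotype or molt. This interpretation rests on endpoint microscopy of lin-28; lin-46 double mutants, and why the light increases remains unknown.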